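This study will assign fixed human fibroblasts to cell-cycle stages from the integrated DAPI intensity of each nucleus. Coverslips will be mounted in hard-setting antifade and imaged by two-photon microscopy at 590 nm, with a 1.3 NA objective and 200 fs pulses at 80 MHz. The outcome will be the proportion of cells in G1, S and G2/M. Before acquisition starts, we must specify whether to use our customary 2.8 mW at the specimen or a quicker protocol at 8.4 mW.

Between 2.5 and 10.5 mW, DAPI in such preparations fades about 3–9 times faster when power triples, so a cubic forecast of 27 times overstates the loss. We will budget for ninefold and compare settings at matched photon counts. Three unexposed fields per power will be imaged until fading is measurable, with gain fixed and no pixels clipped. Fractional signal will be plotted against cumulative background-subtracted counts, normalised to each nucleus's brightness in a short preliminary 2.8 mW exposure. Staging will use 8.4 mW if that curve overlaps or exceeds the other and morphology is preserved. Otherwise it will use 2.8 mW.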